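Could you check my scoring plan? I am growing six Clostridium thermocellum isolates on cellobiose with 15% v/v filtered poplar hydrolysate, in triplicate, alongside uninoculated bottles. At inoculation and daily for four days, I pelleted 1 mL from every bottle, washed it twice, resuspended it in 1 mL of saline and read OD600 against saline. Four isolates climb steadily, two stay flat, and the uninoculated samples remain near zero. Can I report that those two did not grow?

An optical density reading combines light scattered by particles with light absorbed by the liquid around them. This matters when cultures are read in hydrolysate, because C. thermocellum can lighten the liquor while an uninoculated blank stays dark. The lost color can cancel modest growth, and each culture then needs its own supernatant as a blank.

Your cells, however, were washed and read in saline. Whatever color the medium had was discarded before the measurement, so saline is the right blank and you can score the data as usual.

1. Subtract the processed uninoculated reading from each culture's reading for the same day. Those controls stay near zero, which shows that the medium alone contributes little precipitate or carried-over color.
2. Confirm that the readings lie within the linear range of your instrument, and multiply by the dilution factor for any sample you diluted.
3. For each bottle, calculate the change in OD as the reading on a given day minus the reading at inoculation.
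4. Average those changes across each isolate's three bottles, and plot them with their spread.
5. Score growth wherever the rise exceeds replicate noise. Look at all four days, since a culture can peak and then decline.

If the two flat isolates stay within that noise, report "no detectable growth in 15% v/v hydrolysate over 96 hours, measured as washed-cell OD600." Keep the duration in the statement, because inhibited cultures can start after lags of a week or more. If you also want to attribute the result to the hydrolysate, confirm that the same inocula grow without it, as you would in any inhibition test.

The readings you already have support your call, and they need no further color correction.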